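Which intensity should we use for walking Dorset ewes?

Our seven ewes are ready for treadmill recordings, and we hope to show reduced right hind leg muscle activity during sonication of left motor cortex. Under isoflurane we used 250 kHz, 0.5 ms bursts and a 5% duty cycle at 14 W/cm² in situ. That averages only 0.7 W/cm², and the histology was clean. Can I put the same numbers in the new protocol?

Reusing a setting with clean histology is the usual choice, but it overestimates what awake sheep accept. Most of your ewes may shake their heads or start suddenly, even at that low average, which would spoil the recordings.

Write individual dose finding into the protocol. Give each ewe about ten seconds of your pulsing before the experiment. Whenever she reacts, lower the intensity and retest until she carries on calmly. Expect to land near 5 W/cm² in situ, or about 19 W/cm² in free water assuming 0.26 transmission. An occasional ewe may need only a tenth of your old setting. These are rough guides from limited evidence, so test all seven.

Record each final level, match it in off-target sessions, and randomize those with on-target and no-ultrasound sessions. Use video to remove unrelated movement. Suppression can remain measurable at the lower dose. Compare rectified activity in both hind legs with baseline in 30-second segments, and look for a temporary right-sided drop of several percent that occurs only with on-target sonication.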